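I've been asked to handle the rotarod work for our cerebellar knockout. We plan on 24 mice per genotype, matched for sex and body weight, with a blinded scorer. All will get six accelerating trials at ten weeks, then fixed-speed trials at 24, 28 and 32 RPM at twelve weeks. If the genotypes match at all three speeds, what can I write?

Heavier mice tend to fall sooner, but our weight matching takes care of that. What bothers me is that I'd be measuring a response to something the subjects have already met. Repeated challenges often lose their effect, probably through adaptation. In zebrafish larvae kept in the kinase inhibitor flavopiridol, the target's activity can recover despite daily fresh drug, possibly by feedback, so a late sample misses the inhibition.

My earlier exposure is those six trials. A different protocol still counts as training, and equal practice needn't bring equal benefit. If the knockouts learn enough to catch up, I could call them normal when naive ones would struggle at every speed.

So I'd write: "After accelerating-rotarod experience, fixed-speed latencies did not differ detectably; compensation cannot be excluded." I'll ask to reserve untested littermates for week twelve. Failing that, I'll add two trials on a rapidly reversing rod that same week. A deficit appearing only there would suggest masking, although reversals are harder as well as new.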